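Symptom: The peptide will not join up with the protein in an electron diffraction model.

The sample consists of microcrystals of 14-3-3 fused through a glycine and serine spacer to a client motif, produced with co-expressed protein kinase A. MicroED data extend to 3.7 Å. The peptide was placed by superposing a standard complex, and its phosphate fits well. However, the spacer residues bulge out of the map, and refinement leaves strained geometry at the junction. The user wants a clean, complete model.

Possible cause: The wrong serine may be in the pocket. The kinase can apparently act on a spacer serine whose arginines follow it, and this stretch can lie backwards in the groove. The phosphate then belongs about five residues earlier than planned. Loosening restraints or deleting the spacer would only hide the mismatch.

Remedy:

1. Mark all tail serines and threonines with arginines two or three positions away on either side.
2. Recalculate the map without the peptide.
3. Trace the connection from the conserved C-terminal tryptophan, considering neighboring dimers as well, and count how many residues fit before the phosphate. This is the key check, because a continuous path too short for the intended site implicates the spacer. A short straight-line distance is insufficient, since tethers can loop.
4. For each groove, refine every feasible candidate forwards and backwards with identical settings. Compare omit density, connectivity and geometry.
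5. If none wins, keep only the supported backbone and phosphate, and report the ambiguity.

Prevention: Leave serine and threonine out of spacers. This explanation has little direct confirmation, so check whether that redesign alters the density.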